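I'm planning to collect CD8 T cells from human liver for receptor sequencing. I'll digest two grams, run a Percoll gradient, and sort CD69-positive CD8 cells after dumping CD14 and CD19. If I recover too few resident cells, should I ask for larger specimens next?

First consider what you reject on one marker's word. In a new setting, a marker can take in more cell types than intended. Drug activation of the Piezo2 lineage, meant to probe colon sensation, causes laboured breathing in female mice, probably by exciting lung nerves as well.

Your monocyte dump may overreach too. Liver CD8 T cells can gain CD14, apparently from myeloid contact, and these vigorous cytokine producers are enriched for residency markers. Larger specimens would lose the same proportion.

Put CD14 on a separate fluorochrome, block Fc receptors, and let scatter, strict singlets and CD3 exclude monocytes. Not every lab finds many such cells, so check the fraction in your first fresh digests, and collect both CD14-positive and CD14-negative cells for sequencing.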